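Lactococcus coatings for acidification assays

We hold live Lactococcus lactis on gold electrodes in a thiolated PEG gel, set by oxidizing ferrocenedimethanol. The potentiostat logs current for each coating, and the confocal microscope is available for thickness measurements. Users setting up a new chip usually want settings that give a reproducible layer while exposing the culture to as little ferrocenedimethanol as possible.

Recorded charge counts mediator oxidation whether or not crosslinks result. Live cells probably recycle oxidized mediator, so a long, dilute run can reach its target charge yet leave almost no gel.

1. Begin at 5 mM and +0.8 V with cells present, because oxidant delivery must outpace competing consumption.
2. Standardize the wait after loading, because settling changes cell capture.
3. Run 0.5–5 mM for 10–120 s. The threshold near 2 mM comes from one E. coli formulation on ITO, so ours needs measuring.
4. Take confocal stacks after rinsing, with about 0.1% of the PEG fluorescently labeled, because cells cannot outline empty gel.
5. Plot thickness and cell count against Q = ∫I dt for each concentration, since pooling hides the threshold.
6. If charge climbs without thickening, raise the concentration, as extra voltage is unlikely to help. Gelation with cell-sized inert beads instead implicates the bacteria.
7. Choose a concentration comfortably above the threshold and only then adjust duration, because time now adds gel.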